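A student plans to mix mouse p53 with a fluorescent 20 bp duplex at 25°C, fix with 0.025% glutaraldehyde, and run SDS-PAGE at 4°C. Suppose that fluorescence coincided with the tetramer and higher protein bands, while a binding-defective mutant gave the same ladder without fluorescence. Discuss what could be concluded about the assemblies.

Model answer: Detection here follows conditions expected to break the association under study. Such conditions often leave enough to see, since only a portion need survive. Ubiquitin's supposedly fragile link to cysteine, when abundant and spared reducing agents, can be identified even after boiling and digestion.

The vulnerable association here is between protein and duplex, which glutaraldehyde links poorly. Presuming complete release by SDS would mean rejecting valid evidence of binding.

After mild fixation, p53 retains short duplexes on cold SDS gels. The result would therefore show both the size of each assembly and that it carries DNA, with the mutant arguing against incidental sticking. The student should use unheated samples, scan before staining, and assign bands from the overlay. Neither covalent attachment nor affinity can be claimed, because the manner and extent of retention are unknown.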